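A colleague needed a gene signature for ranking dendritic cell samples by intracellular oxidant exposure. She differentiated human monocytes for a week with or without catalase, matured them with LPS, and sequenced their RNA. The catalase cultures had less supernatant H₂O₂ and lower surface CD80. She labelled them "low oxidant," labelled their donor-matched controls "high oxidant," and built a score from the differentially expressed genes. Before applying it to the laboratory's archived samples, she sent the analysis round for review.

The labels need testing before this score is used, because its ranking could be backwards. They describe the medium, whereas the score is meant to describe the cell interior. Monocytes that differentiate in catalase can end up with an intracellular oxidant signal roughly one and a half times that of controls, despite successful scavenging. They appear to increase production, although the evidence is sparse and compensation remains unproven.

First, repeat the cultures and assay both compartments. Use Amplex UltraRed plus peroxidase on the supernatant and CellROX on the cells, sampling within the first day and at the RNA harvest time. Remove each arm's own unstained background from its median fluorescence, then divide treated by untreated for each donor. Ratios consistently above one contradict the present labels.

Second, and most important, establish whether the genes follow that signal. Grow both arms with vehicle, MitoQ or DPI. Begin near 20 nM and 10 µM respectively, adjusting until fluorescence falls without loss of viability. Measure CD80, CD86 and the candidate genes. Changes that these compounds reverse are candidates for a response to increased oxidants. Changes that they reproduce or enhance point toward oxidant loss. Simply swapping the labels would miss this distinction.

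Third, check for feedback through LDL uptake, which can increase in these cultures and help sustain the signal. Block LRP1 or the LDL receptor and measure oxidants again. Titrate the antibodies in both arms, as 10–15 µg/mL may lower control CD80/CD86.

Finally, check specificity with glutathione peroxidase, whose effect may be milder, along with inactivated catalase and an endotoxin assay.

Until then, call the gene set a catalase response signature. Even after validation, it cannot be assigned to intracellular H₂O₂ or NADPH oxidase, since CellROX detects other oxidants and DPI also acts on mitochondrial flavoproteins.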